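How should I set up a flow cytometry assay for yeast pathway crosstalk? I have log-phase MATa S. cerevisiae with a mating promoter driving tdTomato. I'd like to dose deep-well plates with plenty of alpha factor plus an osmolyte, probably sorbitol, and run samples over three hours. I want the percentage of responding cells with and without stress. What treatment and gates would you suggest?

Add 0.75 M KCl and 10 µM alpha factor together. With 1 M sorbitol in its place, expect about a third of your cells to be dead by two hours, roughly five times the loss in KCl. The cytometer still records dead cells as events, and death can generate spurious red signal, so both your numerator and your denominator could be wrong.

Take aliquots before dosing, at two hours and at three hours. Stain them with 0.01% (w/v) methylene blue and count the blue, dead cells under a microscope. Do this for the combined treatment even with KCl, since some cells still die.

On the cytometer, gate on single cells and then exclude dead ones using a viability dye spectrally separate from tdTomato. Propidium iodide overlaps too much. Don't use low tdTomato as your death gate, because osmotic stress delays induction in living cells.

Also run and image unstained, reporter-free cells given the same mixture. Any new red in them is an artifact. Set your positive threshold with that control in view, and report responders as a percentage of live cells.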